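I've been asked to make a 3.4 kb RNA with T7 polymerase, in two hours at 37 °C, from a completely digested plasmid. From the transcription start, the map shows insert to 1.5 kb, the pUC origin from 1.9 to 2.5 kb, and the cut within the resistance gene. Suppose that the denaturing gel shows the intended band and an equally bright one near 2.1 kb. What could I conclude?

Over half of this transcript is borrowed backbone. Sequence that comes along for convenience can have activities missing from its annotation, so I can't assume that every polymerase reaches the end.

A 2.1 kb product would end inside the origin, a region known to stop T7, probably through something resembling a terminator. That would be my leading explanation, and blaming RNase could cost me days. Equal brightness would also flatter the yield. Dividing intensity by length gives a stopped fraction of (1/2.1)/(1/2.1 + 1/3.4), or about 60%.

Size alone wouldn't prove it. Adding 500 bp before the origin should move the short band to 2.6 kb, whereas cutting farther downstream should leave it where it is. To get one length, I need the origin outside the transcribed stretch. I'll add at least 1.5 kb of insert, end the template at 3.4 kb, ahead of the origin, and check a small DNase-treated reaction on another denaturing gel.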